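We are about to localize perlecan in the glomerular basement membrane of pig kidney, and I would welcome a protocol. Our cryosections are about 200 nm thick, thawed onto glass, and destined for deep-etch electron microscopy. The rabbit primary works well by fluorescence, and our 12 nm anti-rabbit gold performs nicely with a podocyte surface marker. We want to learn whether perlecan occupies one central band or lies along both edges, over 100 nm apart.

Plan on three antibody layers, with an unconjugated bridge between primary and gold. Your present conjugate could label the cell surface well and still leave the matrix nearly bare. Cross-linked matrix probably restricts bulky gold, and neither of your checks tests that. A plain IgG may reach the buried primary and provide more sites that gold can bind.

Order unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG. Get IgG-free BSA too, since this gold may recognize bovine IgG and will bind goat serum. Use room temperature except where noted.

1. Refix your sections for 20 minutes in 4% paraformaldehyde, wash them, and quench in PBS containing 50 mM glycine.
2. Leave them in 2% BSA/PBS overnight at 4°C.
3. Incubate with anti-perlecan in that buffer for another night at 4°C, followed by three 20-minute PBS washes.
4. Add the bridge. As a first guess, match your fluorescent secondary's concentration and allow two to three hours. Repeat the washes.
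5. Incubate for two hours with anti-goat gold at about 1:15 in blocking buffer.
6. Give three 10-minute PBS washes, fix with 2% glutaraldehyde, and proceed to deep etching.

The support for this approach is qualitative and limited to one matrix protein, so run your two-layer scheme alongside it. Titrate the bridge by counting particles per length of basement membrane, including controls that omit the primary or the bridge. Carry your surface marker through as a reagent check, and compare the pattern with super-resolution fluorescence on matching sections if you can.

Expect the bridge to add up to roughly 10–15 nm between epitope and particle. That is acceptable for bands over 100 nm apart, but you should not try to separate positions 10–20 nm apart.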